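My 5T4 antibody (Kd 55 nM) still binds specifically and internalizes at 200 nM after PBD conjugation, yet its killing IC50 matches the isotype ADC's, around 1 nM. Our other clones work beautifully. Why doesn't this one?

Most likely, its affinity is too weak for this assay. At 200 nM you occupy about 80% of the 5T4, but at 1 nM only about 2%. Nonspecific PBD killing therefore arrives before targeted delivery adds much.

Since it binds specifically and internalizes, give it a mouse arm. Weaker binders can penetrate tumors better and circulate longer, though that may not help if 5T4 is sparse. Check DAR and free drug, and reconjugate or repurify as needed. Then compare it with your other clones and the isotype at matched DAR, lowering doses threefold until they separate and following regrowth for six to seven weeks.

To unmask targeted killing, try a 1 to 4 hour pulse at 0.1 to 300 nM, wash well, and read at five to six days. Include the isotype and a block with excess naked antibody. A blockable advantage means the clone works. If the curves still overlap, compare lysosomal delivery with a good clone, since this one may recycle, but let the mice decide.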